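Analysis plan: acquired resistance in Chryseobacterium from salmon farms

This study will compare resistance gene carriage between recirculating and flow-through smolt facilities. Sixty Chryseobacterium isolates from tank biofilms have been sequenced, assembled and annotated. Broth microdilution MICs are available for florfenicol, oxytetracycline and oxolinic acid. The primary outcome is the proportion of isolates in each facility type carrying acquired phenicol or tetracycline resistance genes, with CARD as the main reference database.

**Search.** All assemblies will be processed with `rgi main --include_loose`, and any earlier default runs will be repeated. The primary outcome depends on this setting. A few substitutions can drop a real gene below CARD's gene-specific bitscore cutoff, making it a Loose hit that RGI normally omits. A facility dominated by that variant would appear free of the gene. We will not rely on `--include_nudge`, because its 95% identity rule ignores length.

**Selection.** Perfect, Strict and Loose hits to protein homolog models will face identical criteria, since even Strict hits can have low identity. We will require at least 80% identity, a length of 80–120% of the reference, and an alignment covering most of it.

**Threshold review.** These provisional values have not been validated. We will rank hits by identity to see whether a gap separates convincing matches from background. Intermediate matches, and those with `Best_Hit_Bitscore` slightly below `Pass_Bitscore`, will be examined manually.

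**Confirmation.** Every genome will also be searched with ResFinder, with inexact matches retained. Intact genes found by both programs will be scored present, and direct alignment will decide discordant cases. Neighboring mobility genes and atypical GC content will be recorded as support for acquisition.

**Phenotypes.** Calls will be tabulated against MICs. Unexplained high values will prompt a search of annotations and accessory genes, with candidates reported outside the primary outcome. Point mutations, including gyrA changes relevant to oxolinic acid, will be analyzed separately.

**Reporting and limits.** Negative calls will read "not detected", accompanied by thresholds and tool and database versions. A sequence match does not demonstrate function. The frequency of missed genes in this genus is unknown, and defaults vary by release, so a known variant carrier will serve as a positive control if one is available.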